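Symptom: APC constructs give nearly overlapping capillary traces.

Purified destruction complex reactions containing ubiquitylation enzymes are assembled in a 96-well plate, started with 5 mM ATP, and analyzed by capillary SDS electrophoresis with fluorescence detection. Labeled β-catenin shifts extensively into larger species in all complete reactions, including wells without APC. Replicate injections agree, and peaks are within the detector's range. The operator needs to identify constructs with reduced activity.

Such traces arise when AXIN1-bound kinases phosphorylate much of the β-catenin without assistance, allowing the ligase to modify it whichever APC is present. The differences are compressed in the well, so adjusting injection or detector gain cannot restore them.

To correct this, restrain GSK3 in all comparison wells. Partial inhibition costs the unassisted reaction the most and can turn a modest APC effect into a severalfold one.

1. Prepare wild-type and no-APC rows spanning 0 to 20 µM CHIR-99021 at constant DMSO, then add ATP. Quench aliquots after 15, 30 and 60 minutes.
2. Obtain f by dividing the area beyond di-ubiquitylated β-catenin by the total β-catenin area.
3. Adopt the condition with the highest ratio between rows, provided baseline product and unmodified substrate remain measurable. About 5 µM for 30 minutes is a provisional starting point that this plate must confirm.
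4. Apply it to three independent plates, reporting [f(construct) − f(no APC)]/[f(wild type) − f(no APC)].

Do not treat inhibitor wells as blanks, because they remain active. Use kinase-dead GSK3β for that purpose.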